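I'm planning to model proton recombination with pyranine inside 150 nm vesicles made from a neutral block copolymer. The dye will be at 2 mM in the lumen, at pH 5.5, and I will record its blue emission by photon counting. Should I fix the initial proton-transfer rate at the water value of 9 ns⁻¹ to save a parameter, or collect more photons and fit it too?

Fixing it assumes that a molecule surrounded by wall spends no appreciable time there. Yet an uncharged surface still offers greasy and hydrogen-bonding contacts, and enough of them can draw molecules out of solution. In the tiny metal wells used for single-molecule microscopy, labelled protein sticks to the surface and gives light that is mistaken for binding to its target.

Your polymer shell could likewise harbour dye whose light you would assign to the free population. In POPC vesicles of similar size, pyranine's effective rate is about 5 ns⁻¹, probably because it interacts with the bilayer. For your polymer this is only a suspicion, but if it applies, 9 would be too high and the recombination parameters would absorb the error.

So fit the rate. Remove external dye just before recording, or its fast decay will cover any slowing. Use the initial decay, include the instrument response, and start at 5 ns⁻¹ with bounds of about 2–12. Treat the recombination tail separately. A comparison with free dye at the same buffer and pH should settle whether your vesicles slow transfer. Even if they do, don't interpret the result as proton transfer along the shell, which calls for a probe tethered there.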